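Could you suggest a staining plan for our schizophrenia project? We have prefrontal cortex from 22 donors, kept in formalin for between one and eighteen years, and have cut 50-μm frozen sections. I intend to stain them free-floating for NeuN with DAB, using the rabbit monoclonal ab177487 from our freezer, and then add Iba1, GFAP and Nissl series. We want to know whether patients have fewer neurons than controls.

Switch to mouse monoclonal Abcam ab104224, starting at 1:5,000 after citrate heat retrieval. It can reveal neurons after twenty years in formalin, whereas ab177487 works at one year but can fail from five, mimicking neuronal loss. Performance in old tissue should decide your choice, whatever the clonality.

Match patients and controls for fixation duration, because NeuN, Iba1 and Nissl fade while GFAP can strengthen. Evidence is limited and laboratories disagree, so first try both antibodies and your other stains on your oldest and newest blocks.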